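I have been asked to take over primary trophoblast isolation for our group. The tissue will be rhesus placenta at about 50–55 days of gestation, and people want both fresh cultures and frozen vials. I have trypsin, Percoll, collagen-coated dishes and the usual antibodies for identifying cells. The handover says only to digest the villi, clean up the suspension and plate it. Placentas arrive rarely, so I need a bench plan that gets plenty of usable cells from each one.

Above all, I must keep digesting past round three and build the stock from rounds 4–8. My instinct is to quit early before stroma comes loose, but that could put most of the good cells in the waste. Early digests tend to give debris and a few cells that attach and freeze badly. Fewer than half may have the right phenotype, whereas the late pool should be around nine-tenths pure after cleanup, with little stroma.

I will mince and wash the villi, then work as follows, digesting at 37 °C.

1. I give them 10 minutes in 0.1% trypsin and 10 minutes in 0.2%, both without shaking.
2. I shake them for 30 minutes in fresh 0.2%. These three digests stay out of the stock, though I process them for comparison.
3. I repeat that 30-minute digestion five times, each time settling the tissue, taking the supernatant and adding serum to 10%.
4. I pellet and combine those five harvests, then filter through gauze and nylon mesh.
5. I spin for 20 minutes on 30%/65% Percoll and wash the interface cells.
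6. I plate on collagen or freeze in 10% DMSO.

At 24 hours I will stain both pools for cytokeratin 7 (CK7), vimentin and nuclei together, counting 100–200 cells per field. Purity is 100 × (CK7-positive cells − double-positive cells) / total nuclei, and I want at least 90%. CK7 alone would flatter the early pool, because its main impurity is an unidentified cell carrying both markers.

The cutoff rests on one laboratory's experience. With our trypsin lot, I should first keep all eight rounds separate and judge purity, yield, attachment and thaw recovery. I will log cumulative time too, since stronger opening rounds could bring the 50–200 minute window forward. My signal to stop is falling yield or a real rise in vimentin-only cells.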